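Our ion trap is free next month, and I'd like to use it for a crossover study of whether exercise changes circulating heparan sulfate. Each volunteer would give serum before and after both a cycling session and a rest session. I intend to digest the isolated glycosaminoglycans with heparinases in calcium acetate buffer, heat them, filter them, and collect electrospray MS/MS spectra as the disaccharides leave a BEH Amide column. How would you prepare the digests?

Add EDTA to 2.5 mM as soon as digestion ends, before heating. Heat alone stops the enzymes, but with calcium-containing digests your column loses separation relatively quickly unless EDTA is present. After 10 minutes at 95 °C, spin down the precipitate.

Avoid polyethersulfone and polypropylene plates, which leach PEG-like polymers into water/acetonitrile and so can weaken your electrospray signal. Both points come from hands-on experience rather than formal trials. Filter every supernatant through 30 kDa cellulose (Millipore MSUN03010), mix 1:1 with acetonitrile in glass, and inject.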